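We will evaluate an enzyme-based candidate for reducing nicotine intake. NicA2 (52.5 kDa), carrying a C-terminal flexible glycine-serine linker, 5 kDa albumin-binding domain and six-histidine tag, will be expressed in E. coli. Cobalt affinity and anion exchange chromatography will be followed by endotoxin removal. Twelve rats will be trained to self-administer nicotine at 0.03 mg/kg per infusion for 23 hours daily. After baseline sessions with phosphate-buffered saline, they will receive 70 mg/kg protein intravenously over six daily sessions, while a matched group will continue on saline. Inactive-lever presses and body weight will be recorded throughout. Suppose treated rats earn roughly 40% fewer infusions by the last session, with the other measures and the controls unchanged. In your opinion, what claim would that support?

The direction of the change is what stands out. An enzyme that clears nicotine from blood effectively lowers the dose per infusion, and rats with nearly continuous access can compensate for a modest reduction by pressing more. A fall of 40% suggests that, by the last session, too little nicotine reaches the brain to sustain the usual responding. That is plausible here: 70 mg/kg is roughly 1.2 µmol/kg of enzyme, against about 0.2 µmol/kg of nicotine per infusion, and albumin binding should keep the enzyme circulating between doses.

Could a large dose of bacterially produced protein instead make the rats too unwell to work? Malaise sufficient to cut responding this much over several days would be expected to affect body weight, which is unchanged. Endotoxin was removed, and steady inactive-lever pressing adds some reassurance, although those counts are usually low. The stable saline group also argues against a drift in responding with time. Sickness is therefore an unlikely explanation.

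Assuming the change from baseline differs reliably between groups, the result supports the claim that repeated intravenous albumin-binding NicA2 reduces established nicotine self-administration in rats by about 40% at this unit dose under 23-hour access, without evident general behavioural suppression. Weaker reinforcement through nicotine breakdown in the blood is the most reasonable interpretation. This is sound preclinical evidence of reduced intake over six sessions and justifies developing the candidate further.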